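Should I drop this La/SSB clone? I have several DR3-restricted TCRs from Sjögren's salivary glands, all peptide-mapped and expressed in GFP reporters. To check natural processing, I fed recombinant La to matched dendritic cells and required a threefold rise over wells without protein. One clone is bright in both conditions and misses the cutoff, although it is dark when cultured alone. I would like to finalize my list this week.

Best answer: Keep it for now. Dendritic cells make La and may already display your epitope, so a real autoreactive clone can fail your cutoff.

Give the unloaded cells anti-HLA-DR or its isotype at 10 µg/mL, then subtract the blocked percentage of GFP-positive cells from the isotype percentage. A drop beyond replicate noise suggests endogenous presentation. Also compare loaded and unloaded monocytes from that donor, since their baseline may be low enough to reveal a response to added La. Blockade only proves HLA dependence, so knock down La before naming the source.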